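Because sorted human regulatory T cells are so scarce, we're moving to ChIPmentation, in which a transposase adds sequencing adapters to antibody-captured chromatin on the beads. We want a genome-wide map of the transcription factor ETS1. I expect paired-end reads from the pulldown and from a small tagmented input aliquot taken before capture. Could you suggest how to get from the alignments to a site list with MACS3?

Run `macs3 callpeak -t ets1.bam -f BAMPE -g hs -q 0.05` with and without `-c input.bam`, under separate output names. With MACS2, input multiplies the peaks about eightfold in one human liver ChIP-seq dataset for the receptor FXR. If your setup behaves similarly, a lone run could fill your map with doubtful sites.

Drop blacklisted regions and identify positions called only with input. If there are few, keep the input. If there are many, check its depth and compare their ETS motif frequency with that of random regions of matching length and GC content. Clear enrichment also means keeping it. If they're mostly flat and motif-poor, first try a better input, or the no-control list with sites of matching input pileups deleted.

"How much can I count on that, and what if it doesn't help?"

Neither option is a demonstrated cure, even with deep input. Accept one only if it retains established ETS1 targets and improves peak shape and motif enrichment. If it fails, try the other. If both fail, limit your conclusions to strong sites called both ways.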